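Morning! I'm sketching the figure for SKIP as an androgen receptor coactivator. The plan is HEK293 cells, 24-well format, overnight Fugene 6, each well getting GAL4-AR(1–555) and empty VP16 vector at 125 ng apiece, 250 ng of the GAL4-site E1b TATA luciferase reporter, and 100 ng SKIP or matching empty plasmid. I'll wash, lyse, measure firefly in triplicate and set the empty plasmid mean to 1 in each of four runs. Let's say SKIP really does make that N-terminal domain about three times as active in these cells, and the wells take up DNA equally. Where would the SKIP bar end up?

Morning! In this setup, the GAL4 DNA-binding domain places AR(1–555) on the sites upstream of the E1b TATA box, and the receptor's N-terminal activation function drives luciferase. That fragment lacks the ligand-binding domain, so it needs no androgen. The unfused VP16 has no way of being recruited to the promoter and is the same in both groups, which makes this effectively a one-hybrid assay. With equal DNA uptake and readings in the luminometer's linear range, light output should track the activity of the tethered domain.

Since SKIP has broader roles in transcription and splicing, I did consider whether it might lift the reporter by itself. But a bare E1b TATA promoter is very quiet, while the AR N-terminus is a strong activator, so nearly all your signal depends on the fusion. As a rough illustration, if basal transcription supplied 2% of the control signal and SKIP tripled that too, it would add only 0.04 to the bar. To move the result appreciably, SKIP would need a large separate effect on basal transcription or on luciferase production generally, and nothing you've described points to one. The matching empty plasmid also keeps total DNA and promoter load balanced.

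So I'd draw **the SKIP bar at about 3**, beside the empty plasmid bar at 1, with the axis labelled "Relative luciferase activity (fold over empty plasmid)".

Within each run, average the three SKIP wells and divide by that run's empty plasmid mean. Then plot the four resulting values as dots, with their mean and standard deviation, and give n as 4, since the triplicates are technical replicates. The control will be exactly 1 in every run by construction, and the SKIP points should scatter around 3. An axis from 0 to 4 or 5 should fit the sketch nicely.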